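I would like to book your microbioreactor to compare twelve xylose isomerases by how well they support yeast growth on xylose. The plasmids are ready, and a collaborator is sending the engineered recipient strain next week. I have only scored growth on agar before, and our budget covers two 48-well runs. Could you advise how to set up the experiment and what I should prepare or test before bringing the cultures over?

I would use the first run to screen all twelve and the second to confirm the best with fresh transformants. Three independent transformants per enzyme take 36 wells, leaving three each for empty vector, a known working isomerase such as Piromyces XylA, medium blanks and a glucose growth control. Randomise the positions.

A good starting point is selective synthetic medium with 20 g/L xylose, buffered near pH 6, at 30 °C and a starting OD600 of 0.2. For a BioLector-style flower plate, typical settings are 800 to 1,000 µL, about 1,000 rpm, at least 85% humidity and readings every 15 to 20 minutes. Allow five days per run, because unevolved strains can be very slow.

Before bringing the cultures over:

- Confirm the strain's genotype and marker compatibility. Ideally it overexpresses XKS1 and the non-oxidative pentose phosphate pathway and lacks GRE3. It should have no existing xylose isomerase or reductase pathway.
- Ask your collaborator to include a positive control plasmid and their medium recipe.
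- Test the positive control, empty vector and two or three candidates in shake flasks. This is the most useful preparation, as it shows whether they grow and how long to book.
- Filter-sterilise the xylose, since autoclaving it in medium creates inhibitors.
- Grow all precultures to the same stage in selective glucose medium and wash twice, because carried-over glucose mimics early growth.

Compare maximum growth rates, reporting lag and final biomass separately, and bring a dense culture for calibrating the signal against OD. A single replicate that takes off late may have adapted, so retransform that plasmid before believing it.

For the second run, test the best five or six with six replicates each, or split these between 20 and 5 g/L xylose. If the flasks barely grow, try a starting OD of 0.5 with 1 g/L glucose and score growth beyond empty vector. I would book for about three weeks after the strain arrives, with a fortnight between runs.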